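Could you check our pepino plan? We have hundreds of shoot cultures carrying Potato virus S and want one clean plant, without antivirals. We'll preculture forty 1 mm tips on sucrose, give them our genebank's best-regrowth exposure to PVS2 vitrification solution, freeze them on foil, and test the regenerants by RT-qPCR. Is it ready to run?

Your exposure was chosen to keep tissue alive, but you need the freeze to kill part of that tissue. Protection tuned for survival probably shelters unwanted cells along with their wanted neighbours. Here those would be infected cells beside the meristem, so you risk raising a tray of vigorous, infected pepinos.

In potato, limited evidence says that clearing this virus by freezing takes an exposure far past the optimum, about 135 minutes at 22°C, when only 3–5% of tips regrow. Short exposures, moderate extensions and PVS2 without freezing leave it in place.

I can only suspect that pepino behaves likewise. Pilot increasing times, including 120, 135 and 150 minutes, freezing each group, and take the one at which a few percent make organized shoots. Then treat well over 180 tips. RT-qPCR at three months, repeated after three more in the greenhouse, will show whether it has worked.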